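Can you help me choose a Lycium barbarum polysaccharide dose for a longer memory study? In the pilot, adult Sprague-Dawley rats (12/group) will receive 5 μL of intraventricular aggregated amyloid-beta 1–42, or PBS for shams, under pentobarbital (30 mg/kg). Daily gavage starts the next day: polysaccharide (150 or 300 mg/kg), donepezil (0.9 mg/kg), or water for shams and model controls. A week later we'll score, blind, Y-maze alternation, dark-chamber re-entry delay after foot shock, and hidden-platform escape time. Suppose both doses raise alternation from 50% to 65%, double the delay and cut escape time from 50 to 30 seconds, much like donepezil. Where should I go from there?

Let's put the three results side by side and ask whether movement alone could produce them. A stimulated rat might reach the platform sooner, but it should also re-enter the dark chamber sooner. A sluggish rat might delay re-entry, but it should swim more slowly. We have improvement in both directions, plus better alternation, which is a proportion and fairly insensitive to activity. Cutting 50 seconds to 30 through speed alone would require swimming about 67% faster, which is hard to square with a doubled delay. So movement is an unlikely explanation, and we can confirm that from arm entries and swim tracks in the same sessions.

Next, we should ask what the tie between doses means. With 12 rats per group, we could miss a modest advantage for 300 mg/kg, particularly if performance is already near sham levels. That limits any claim of equivalence, but it would take a substantial hidden advantage to justify doubling the dose for prolonged treatment, and none of the three tasks hints at one.

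Provided the model controls are impaired relative to shams, we can read this as a memory benefit and take 150 mg/kg daily forward as the lowest effective dose tested. We'd keep the sham, model and donepezil groups, use the same polysaccharide batch, follow body weight, and add a platform-free probe trial to assess retention. If there is room for another arm, 75 mg/kg would tell us more than repeating 300, since we haven't yet found where the benefit falls off.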